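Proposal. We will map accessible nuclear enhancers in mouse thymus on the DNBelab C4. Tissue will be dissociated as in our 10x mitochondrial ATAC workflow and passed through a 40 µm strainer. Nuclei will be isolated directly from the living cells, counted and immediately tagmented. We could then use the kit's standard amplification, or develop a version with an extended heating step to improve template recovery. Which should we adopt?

Review. Part of this preparation comes from a different platform, so I checked what it leaves on the DNA. Imported treatments can alter a template in ways the new amplification chemistry handles badly. The 10x mitochondrial workflow has such a step: its formaldehyde fixation gives poor mtDNA recovery on C4, possibly because crosslinks stall the polymerase, and cold methanol works much better there.

That problem requires exposure to the fixative, however. You borrow only the dissociation, and your nuclei go from living cells straight into tagmentation. There are no formaldehyde crosslinks for extra heating to reverse, and fresh nuclei are the ordinary input for nuclear accessibility profiling. Take the first option, and amplify as the kit directs.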